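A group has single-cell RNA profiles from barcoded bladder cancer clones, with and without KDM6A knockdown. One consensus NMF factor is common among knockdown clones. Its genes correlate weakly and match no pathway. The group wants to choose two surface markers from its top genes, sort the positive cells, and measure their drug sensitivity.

**What does sorting assume?**

It assumes a shared state. NMF can also pool cells expressing different gene subsets, so two markers could miss most of them.

**What should be tested first?**

Shuffle each gene across cells and refit. Compared with null factors, are high-usage cells less alike, and does usage track within-clone dispersion more strongly? Match depth and seek independent support from ATAC entropy. Agreement indicates an axis of variability, with no single population to sort.

**Would different genes in another line refute this?**

No. These properties can recur through different genes.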